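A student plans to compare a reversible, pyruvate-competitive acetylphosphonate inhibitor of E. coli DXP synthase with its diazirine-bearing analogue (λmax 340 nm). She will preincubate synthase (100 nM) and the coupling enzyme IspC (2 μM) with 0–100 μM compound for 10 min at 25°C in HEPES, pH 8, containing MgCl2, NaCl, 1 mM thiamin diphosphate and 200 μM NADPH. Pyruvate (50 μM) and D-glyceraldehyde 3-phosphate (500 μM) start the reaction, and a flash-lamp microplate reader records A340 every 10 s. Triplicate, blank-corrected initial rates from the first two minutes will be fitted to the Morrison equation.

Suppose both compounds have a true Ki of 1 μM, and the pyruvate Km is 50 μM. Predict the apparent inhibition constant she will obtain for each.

We can begin with the competition. The apparent constant is Ki(1 + [S]/Km), and with pyruvate at its Km, we multiply the true Ki by two. The Morrison equation accounts for inhibitor bound by the enzyme, a small correction at 100 nM synthase, but it doesn't remove that factor.

Now, we're reading at the wavelength that activates the diazirine, so could the reader crosslink the analogue and make it look more potent? We would need to photolyse a substantial share of the bound probe within two minutes. Diazirines absorb weakly, with extinction coefficients of roughly a few hundred per molar per centimetre at most, and deliberate labelling usually takes minutes under a UV lamp. Here we have about thirteen readings made with microsecond flashes through a narrow wavelength band, a dose that is orders of magnitude smaller. Conversion should be well below a percent. The probe's own absorbance, at most a few hundredths at the top dose, is a constant offset that leaves the slope alone.

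What about the preincubation? Acetylphosphonates form a reversible adduct with enzyme-bound thiamin diphosphate, and they get ten minutes to do so without pyruvate. If release took minutes, the early rates would reflect that head start and pull the fitted value towards 1 μM. We have no particular reason to expect such slow release from these reversible micromolar inhibitors, though, and it would reveal itself as inhibited traces that speed up relative to the control.

So we predict an apparent inhibition constant of about 2 μM for each compound, with no meaningful shift caused by the diazirine. Dividing by two for pyruvate competition gives her the true Ki of 1 μM.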